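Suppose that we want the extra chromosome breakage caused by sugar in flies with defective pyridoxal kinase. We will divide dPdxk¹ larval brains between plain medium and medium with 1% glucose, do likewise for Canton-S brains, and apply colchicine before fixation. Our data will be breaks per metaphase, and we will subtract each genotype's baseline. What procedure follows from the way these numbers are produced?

Colchicine collects metaphases by removing spindles, and in glucose-treated dPdxk¹ brains about two fifths of mitotic cells keep theirs. Sugar-free brains lose them. Our subtraction therefore spans two different states of arrest, despite equal dosing.

It follows that arrest must be measured. In all four groups, we look for anaphases and stain parallel brains for tubulin, dividing mitotic cells with spindles by all mitotic cells.

Any remedy must then reduce spindles while sparing breakage. Pyridoxal phosphate fails this test: at 1 mM it halves resistance but strongly suppresses sugar-induced breaks, so it serves only as a rescue control. Tyrosine at 1.7 mM, present throughout incubation, also roughly halves resistance, without detectably changing breakage. That last evidence is limited, so we must score brains with and without it. Better arrest is not known to mean more accurate counts.

Finally, subtraction requires matched handling, so any additive goes to every group.

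Thus, if no spindles survive, we change nothing. If some do, we add tyrosine everywhere and confirm that breakage stays similar.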